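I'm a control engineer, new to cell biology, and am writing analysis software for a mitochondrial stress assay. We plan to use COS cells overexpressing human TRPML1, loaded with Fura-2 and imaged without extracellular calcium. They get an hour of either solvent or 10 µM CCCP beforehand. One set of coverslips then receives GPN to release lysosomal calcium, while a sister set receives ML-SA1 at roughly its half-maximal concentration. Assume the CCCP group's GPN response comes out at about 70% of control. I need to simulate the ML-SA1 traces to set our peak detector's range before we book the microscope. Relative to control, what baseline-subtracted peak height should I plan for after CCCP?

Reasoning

The tempting estimate is 70% of control, but that assumes the two drugs measure the same thing. GPN disrupts lysosomes and gives a rough measure of the available calcium store. ML-SA1 opens TRPML1, so its peak depends on the store multiplied by channel activity, working against calcium removal. Scaling by 0.7 requires the channel's gain to stay fixed.

I doubt that it does. CCCP depolarises mitochondria and tends to raise reactive oxygen species, and oxidants activate TRPML1. An hour of treatment could therefore both partly drain the store and leave the channel easier to open. At a half-maximal agonist dose, there is about twofold headroom in the response. A gain of about 1.4 would cancel your 30% store loss, while the full twofold gain would give 1.4 times control.

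Could something else overturn that? Depolarised mitochondria take up less calcium, which enlarges cytosolic peaks, but much of that effect should already be in the GPN figure, so I wouldn't count it twice. Entry through overexpressed channels at the cell surface is negligible without external calcium. A raised baseline could trim the subtracted peak, and if the agonist already emptied the store almost instantly, extra gain would achieve little. Your submaximal dose argues against that second possibility.

I would therefore expect a preserved or somewhat larger peak despite the smaller store, and simulate about 1.2 times control as the central case. I am moderately confident that it will exceed the simple 70% prediction, but much less sure of the exact value. Let the detector accept roughly 0.5 to 2 times control, so that it neither clips an enhanced response nor misses a reduced one.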